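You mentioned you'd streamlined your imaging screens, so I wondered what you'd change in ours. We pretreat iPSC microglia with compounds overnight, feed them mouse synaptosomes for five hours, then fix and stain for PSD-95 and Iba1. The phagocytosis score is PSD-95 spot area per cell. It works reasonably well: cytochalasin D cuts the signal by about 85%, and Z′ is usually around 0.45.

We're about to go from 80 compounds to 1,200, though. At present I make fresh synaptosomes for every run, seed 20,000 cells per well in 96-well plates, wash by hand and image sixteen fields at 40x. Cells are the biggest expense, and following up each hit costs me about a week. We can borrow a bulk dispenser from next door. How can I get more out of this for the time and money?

I'd change the readout first. PSD-95 gets digested, so at five hours a lysosomal inhibitor can look like an uptake enhancer and cost you a week. Cytochalasin won't reveal that. Make one large synaptosome batch, label it with a fixable Alexa Fluor NHS ester, freeze aliquots in 5% DMSO, and feed within the linear range, probably 60 to 90 minutes.

Then move to 384-well plates at about 5,000 cells per well, using the dispenser for seeding, fixation and gentle washes. Image four fields at 20x and recheck Z′ on a control plate, comparing frozen with fresh synaptosomes.

Screen once, flag cell loss, and retest hits at three doses. Before any full follow-up, run a pulse and chase with your PSD-95 stain, using bafilomycin as the reference for blocked digestion.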